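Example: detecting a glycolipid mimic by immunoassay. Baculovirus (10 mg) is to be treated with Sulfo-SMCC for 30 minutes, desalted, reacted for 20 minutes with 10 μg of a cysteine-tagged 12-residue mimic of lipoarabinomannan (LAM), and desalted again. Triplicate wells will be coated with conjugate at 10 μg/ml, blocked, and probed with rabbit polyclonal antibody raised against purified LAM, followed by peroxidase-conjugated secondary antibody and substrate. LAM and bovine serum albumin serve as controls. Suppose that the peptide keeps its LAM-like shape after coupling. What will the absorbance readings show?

The first question is whether enough peptide reaches the well. At only 0.1% of the carrier mass, it amounts to at most 1 ng, roughly 0.7 pmol, in 100 μl of coating solution. Even if coupling and adsorption together retain only a few percent, tens of femtomoles remain, enough to bind nanograms of antibody and give a measurable peroxidase signal. Because the peptide keeps its LAM-like shape, the subset of polyclonal antibodies recognising that epitope should bind.

Antibody binding to the carrier or linker could also produce colour. However, the rabbit was immunised with purified LAM, so there is little reason to expect antibodies against viral proteins or the crosslinker. Some cross-reaction with mannose-containing insect-cell glycans is possible, but it would have to rival specific binding to change the reading, which is unlikely with suitably diluted antibody. Wells coated with activated, cysteine-quenched baculovirus would confirm this, since albumin does not test it.

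The readings should therefore be high for LAM, clearly above background for the conjugate, and near blank for albumin. The conjugate will probably read below LAM because it presents fewer epitopes and engages only part of the antibody population.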